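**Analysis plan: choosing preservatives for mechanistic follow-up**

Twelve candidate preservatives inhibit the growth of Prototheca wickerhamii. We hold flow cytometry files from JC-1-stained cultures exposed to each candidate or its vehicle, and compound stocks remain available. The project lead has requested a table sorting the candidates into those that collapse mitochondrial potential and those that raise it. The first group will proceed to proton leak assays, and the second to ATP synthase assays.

Sorting will wait for dye validation. Limited evidence shows that CCCP, a depolarizer, can increase JC-1 red/green in this alga, so sorting by ratio could send uncouplers to the wrong assay.

We will rerun the candidates alongside CCCP and calculate F = (sample red/green)/(vehicle red/green) from background-corrected signals. If CCCP gives F clearly below 1, we will assign provisional groups, then confirm them with a second probe that passes its own uncoupler check. Otherwise, candidates that shift the ratio will share one category, "possible mitochondrial perturbation, direction unknown." We will not swap the group labels, because the signal may be unrelated to potential.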